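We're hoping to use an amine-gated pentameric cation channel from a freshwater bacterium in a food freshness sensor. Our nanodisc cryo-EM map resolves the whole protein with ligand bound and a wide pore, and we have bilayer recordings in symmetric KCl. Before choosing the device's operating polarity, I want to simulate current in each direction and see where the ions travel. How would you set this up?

You could pick the wrong polarity if you simply simulate the model held rigid. A compact extracellular domain can choke the passages between subunits, making the channel appear to favor outward current.

Let those passages relax first. Following 5 ns of backbone restraint at 5 kcal/mol/Å², 20 ns of gradual release and 25 ns of free equilibration, collect about four 1 µs trajectories with neither backbone restraints nor field. Tether the amine at 0.25 kcal/mol/Å².

After each domain's RMSD, the opening radii and hydration have plateaued, preselect two or more frames with representative passages and water-filled pores. Collapsed frames are unusable. If all collapse, restraining just the pore during relaxation is a reasonable but untested fallback.

Now anchor each frame to itself at the initial strength, alongside an unrelaxed control. Measure net charge per unit time in at least three 150 ns runs at each of 0, ±100 and ±250 mV. Compare each direction's slope with your bilayers, expecting imperfect agreement. If unexplained asymmetry persists, classify entries as lateral or apical and see whether it vanishes with the transmembrane domain alone.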